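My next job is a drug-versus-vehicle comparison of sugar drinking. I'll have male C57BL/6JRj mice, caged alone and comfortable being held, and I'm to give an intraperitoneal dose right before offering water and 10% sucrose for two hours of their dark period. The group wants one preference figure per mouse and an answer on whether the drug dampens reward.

These mice normally drink almost no water in this test, so a small addition moves the preference figure a long way. An injection they aren't used to supplies that addition, around half a milliliter, however comfortable they are in my hand. With sucrose nearly constant, I'd see what looks like lost interest in sugar. Vehicle controls would reveal the shift, but it could still obscure the drug's effect.

So I need the injection to be routine beforehand. I'll get three or four consistent sessions without it, subtracting empty-cage drip, and then give vehicle before every day's session through to dosing. I don't know that daily is the best spacing, but it does the job, and I'll allow two weeks or so.

The number to watch is water after an injection. Once it has stayed in the original range for about three days straight, those days become my baseline and I can run drug and vehicle side by side. I'll hand over both volumes with each preference figure and interpret the volumes first.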